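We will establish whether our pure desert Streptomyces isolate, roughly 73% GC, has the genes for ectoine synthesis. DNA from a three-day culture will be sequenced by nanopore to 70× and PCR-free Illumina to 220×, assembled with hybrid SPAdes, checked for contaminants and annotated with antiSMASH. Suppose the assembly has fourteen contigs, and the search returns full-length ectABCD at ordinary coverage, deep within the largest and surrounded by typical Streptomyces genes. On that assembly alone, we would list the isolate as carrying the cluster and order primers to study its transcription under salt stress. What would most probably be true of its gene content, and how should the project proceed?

At 73% GC, my first worry is that sequencing bias could leave gaps or errors. But PCR-free Illumina at 220× removes most amplification bias, and 70× nanopore reads should readily span an operon of about three kilobases. Gaps would also mainly undermine a claim of absence. Fourteen contigs means the genome is unfinished, which hardly matters for four complete genes far from any break.

Could the genes belong to another organism? A contaminant would tend to differ from the rest of the assembly in coverage or gene neighbourhood, and often sit on a small contig. Yours come from a pure culture, at ordinary depth, among Streptomyces genes in the largest contig. A false join producing all of that is very unlikely.

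Then there is the annotation. A lone ectB or ectC match could be a relative with another function, but full-length ectABCD together is hard to explain that way. The cluster is also widespread in Streptomyces, so this is an unsurprising place to find it. Your three-day culture may differ physiologically from the salt-stressed ones, but that should affect expression without changing whether these genes are present.

I am very confident that the isolate would carry the cluster, giving it the genetic capacity to make ectoine and, through ectD, probably hydroxyectoine. List it as carrying ectABCD on that assembly, design the primers from your own sequence, and go ahead with the salt stress experiment.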